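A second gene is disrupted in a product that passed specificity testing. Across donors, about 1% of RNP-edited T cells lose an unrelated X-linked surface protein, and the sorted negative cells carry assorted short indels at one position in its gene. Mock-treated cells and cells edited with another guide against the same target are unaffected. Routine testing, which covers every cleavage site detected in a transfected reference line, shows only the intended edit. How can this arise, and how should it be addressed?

This is almost certainly guide-dependent off-target cutting at a site the reference line failed to reveal, possibly through differences in chromatin, repair, delivery, sequence or assay sensitivity. Routine testing therefore never examines it, and a pass only clears the listed sites. X-linkage makes it visible because one hit on the active X can eliminate the protein.

Confirm by finding a guide-like sequence and PAM at the indels, allowing mismatches and bulges, and deep sequencing unsorted cells. Hold affected lots while assessing the protein loss and translocations with the intended target.

The simplest fix is to qualify the other guide. Otherwise, use high-fidelity Cas9 at the lowest effective dose, with the flow stain as a quick readout. Either way, rebuild the panel using discovery in primary T cells and donor DNA, since other sites may also have been missed. Add computationally predicted sites, even those negative in the reference line, and deep sequence the whole panel in RNP-edited and mock T cells.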